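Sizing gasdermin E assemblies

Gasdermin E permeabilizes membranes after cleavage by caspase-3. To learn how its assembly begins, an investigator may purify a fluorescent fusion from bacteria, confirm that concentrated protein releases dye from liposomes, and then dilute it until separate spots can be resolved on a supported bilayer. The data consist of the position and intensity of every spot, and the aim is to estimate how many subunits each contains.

Compare spot density with and without reducing agent before choosing a buffer or interpreting brightness. The warning comes from a relative, mouse gasdermin D, whose stable membrane association at 2 nM can be suppressed by 1 mM DTT, TCEP or 2-mercaptoethanol. Brightness alone may conceal the loss, since uninserted molecules wash away, and leakage at high protein concentration offers no assurance. Evidence varies among laboratories and may not transfer to gasdermin E, so test your own preparation.

Begin with neutral HEPES-buffered saline containing neither reductant nor added oxidant. For both protein and caspase, divide the stock's reductant concentration by its dilution factor, and add the contributions. A 5 mM stock diluted 100-fold supplies 50 µM. No lower dose is known to be safe, so exchange buffers where necessary.

Next, establish the state of the cysteines. Bacterially expressed mouse gasdermin D can be S-acylated, so the host is no guarantee of unmodified protein. Block free thiols with N-ethylmaleimide, break thioesters with hydroxylamine, capture the liberated thiols and immunoblot. Include a reaction lacking hydroxylamine and a mutant of the candidate cysteine, the role that C192A fills for mouse gasdermin D. Identifying an attached fatty acid takes mass spectrometry.

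As starting conditions, incubate 2 nM cleaved protein for an hour with phosphatidylcholine liposomes bearing 1 mol% PI(4,5)P2, which supplies the negative charge for binding. Then form the bilayer. Relieve crowding by diluting after incubation, because concentration during assembly influences size.

Calculate density as spot count divided by area, multiplied by any dilution after incubation. Set the reductant-free sample beside uncleaved protein and a sample containing 1 mM reductant. If reductant lowers density, leave it out, or titrate it where it is unavoidable.

Finally, fit the intensities with Gaussians centered on one, two, three and further multiples of a single fluorophore's brightness, allowing for nonfluorescent tags. Report size separately from density, and assess permeabilization independently, because a well-populated membrane may hold only stalled assemblies.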